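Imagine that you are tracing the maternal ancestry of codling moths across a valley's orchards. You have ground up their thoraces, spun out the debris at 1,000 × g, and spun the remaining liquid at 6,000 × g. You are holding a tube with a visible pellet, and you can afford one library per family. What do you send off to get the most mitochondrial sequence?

Take the supernatant, spin it at 13,000 × g, and sequence DNA from the new pellet. Textbooks tell you that the nuclei left in the first spin, but with moth thorax a great deal of their DNA lingers until the second. Your tempting pellet is therefore unlikely to beat unfractionated tissue, and it might be several times worse, although that is less certain. The middle spin is there to throw nuclear material away. Tune it for your species by varying the force and following the final mitochondrial-to-nuclear ratio with qPCR.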